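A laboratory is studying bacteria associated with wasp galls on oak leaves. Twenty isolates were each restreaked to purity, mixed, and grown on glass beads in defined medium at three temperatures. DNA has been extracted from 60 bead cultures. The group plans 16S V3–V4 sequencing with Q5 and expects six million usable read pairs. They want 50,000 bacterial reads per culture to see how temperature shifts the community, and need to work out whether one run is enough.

Most people would first choose standard 341F/785R primers and divide the run among the samples. Following the reads back to their templates shows why that is right here.

1. Reads come from whatever the primers copy. Let B, C and M be the amounts of bacterial, chloroplast and mitochondrial product. The bacterial fraction is approximately f = B / (B + C + M).

2. Both plant organelles descend from bacteria and retain similar ribosomal genes. In DNA from whole galls, C and M can therefore swamp B.

3. Polymerases extend a mismatched 3′ end poorly. Ending the reverse primer on a bacterial base that chloroplast lacks can drive C close to zero, although M persists and some bacterial groups lose coverage.

4. Proofreading is expected to remove that base and restore C. Tissue work therefore calls for a phosphorothioate bond between the last two bases, or non-proofreading Taq, from the outset. Findings are not uniform among laboratories, so check with a pilot using both primer versions. Only confirmed suppression justifies a provisional f of 0.3–0.9, and that range applies to grapevine galls.

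5. These extracts come from purified isolates grown on glass in defined medium. No oak tissue entered the cultures, so C and M are already zero and f is approximately one. A modified primer would have nothing to suppress. Keep the standard primers and Q5.

6. A run of R usable pairs supplies R × f bacterial pairs. Each sample needs depth D multiplied by a margin s for uneven pooling, so the run holds N = R × f / (D × s) samples.

7. With s = 1.5, N = 6,000,000 × 1 / (50,000 × 1.5) = 80.

Sequence all 60 cultures together with blanks and the starting mixture. Confirm that the reads match the expected isolates, then compare temperatures as planned.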